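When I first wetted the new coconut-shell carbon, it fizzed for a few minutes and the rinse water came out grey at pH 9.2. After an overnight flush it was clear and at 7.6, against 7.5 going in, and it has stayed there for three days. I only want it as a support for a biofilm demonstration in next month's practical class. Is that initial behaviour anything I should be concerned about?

No, that is normal for new coconut-shell carbon. The fizzing was air escaping from the pores, the grey was carbon dust, and the high pH came from soluble alkaline ash. Three days of clear water within 0.1 pH unit of the inlet shows that it is well rinsed and ready to use.

Keep it submerged so that it doesn't trap air again, and start colonising it two to three weeks before the class, using pond water or dechlorinated tap water with an inoculum. A little acetate in the water is a good feed. For a quicker, temporary biofilm, soak the carbon for a day in 24 mg sucrose per dry gram, then run the water through single-pass, supplying nitrogen and phosphorus, for about eight days before the class. Carbon also takes up stains such as crystal violet, so keep some uncolonised carbon as a blank for the students.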